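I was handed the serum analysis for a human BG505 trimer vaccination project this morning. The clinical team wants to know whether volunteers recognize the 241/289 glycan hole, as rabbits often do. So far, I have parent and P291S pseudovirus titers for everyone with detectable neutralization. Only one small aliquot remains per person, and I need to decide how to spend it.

Repeating P291S alone would waste it. That change also shuts out C3/V4 antibodies, so even a perfectly reproducible drop leaves me with two explanations. The evidence comes from a little guinea pig work, and I cannot assume how often it applies to people.

I will fit in the parent, separate 241, 289 and 465 knock-ins, the glycan 339 deletion and the 357–360 mutant. Any remainder goes to 392, 396 and 363. Reference hole antibodies and a broadly neutralizing control cost me no serum. My score is 100 × mutant ID50 / parent ID50, with losses flagged below 50%.

For a hole call, I want 241 loss with little C3/V4 effect. I also want a footprint, because human fusion-peptide antibodies can be 241-sensitive. A 357–360 loss only gets me to "C3-region." I will lean toward C3/V4 if glycans 339/392 matter and 241 does not, or toward C3/465 if only the 465 knock-in matters, though that test is unproven. Mixed patterns get multiple entries, and isolated P291S losses stay unresolved.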